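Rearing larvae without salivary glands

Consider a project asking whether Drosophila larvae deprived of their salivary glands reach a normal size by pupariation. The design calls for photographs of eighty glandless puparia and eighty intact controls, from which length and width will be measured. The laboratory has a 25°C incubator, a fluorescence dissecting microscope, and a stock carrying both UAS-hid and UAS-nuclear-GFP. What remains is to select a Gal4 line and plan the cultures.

Larvae can pupariate without salivary glands if their food is soft, so survival in an ablation cross depends heavily on what else the driver kills. The nominally gland-specific lines AB1, C147, T155 and 34B give no surviving larvae with UAS-hid, presumably through activity in vital tissues. Collecting more eggs is unlikely to overcome this.

The suitable driver is GawB-derived hsp70-Gal4, used with no heat shock at all. It is constitutively expressed in the glands during all three instars, possibly because of a cryptic enhancer in the vector.

1. Obtain the line and verify its construct. A third-chromosome insertion works, but other heat-shock drivers may not behave alike.
2. Cross it to UAS-nuclear-GFP alone. Examine every instar at your rearing temperature, and proceed only if fluorescence is confined to the glands. This cross also supplies the intact controls.
3. Cross the driver to the stock carrying hid and GFP.
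4. Hold both crosses at 25°C from egg laying to pupariation. Remain below 30°C even under microscope lamps, since heat can induce Gal4 throughout the larva. Expression is still restricted at 29°C, but the margin is narrow. Heat shocks and Gal80ts shifts to 30°C or above are ruled out.
5. Feed both groups freshly mixed paste of roughly equal parts dry yeast and water, and keep it moist. Saliva is thought to lubricate food.
6. Check that living hid larvae have no detectable glands and that control glands are conspicuous. Green nuclei elsewhere signal unwanted induction.
7. Run a pilot to find p, the fraction of hatchlings that pupariate. For N puparia, start at least N/p hatchlings, taking the lower confidence limit for p. If that limit were 0.25, eighty puparia would require 320 hatchlings.

Survival rates, developmental delay and the exact time of gland loss remain unestablished, so inspect staged larvae during the pilot. When interpreting size, remember that survival cannot rule out damage to dispensable tissues.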